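A hasty reader of a Chlamydia experiment might decide that a drug barely affects the chemical marks that infection adds to host chromosomes. But changing the culture medium to deliver the drug already lowers those marks, possibly by resupplying the enzymes that erase them. The control gets fresh medium too, leaving little for the drug to remove.

Something similar troubles yeast research. An hour at 37°C, meant to switch off a mutant protein, also hampers normal cells' ability to form granules when starved, perhaps through heat-induced protective proteins. Beside this weakened standard, a defective mutant can pass as healthy.

The biology differs, but each comparison loses contrast because its baseline has shifted toward the effect. Now consider a plan from microscopy.

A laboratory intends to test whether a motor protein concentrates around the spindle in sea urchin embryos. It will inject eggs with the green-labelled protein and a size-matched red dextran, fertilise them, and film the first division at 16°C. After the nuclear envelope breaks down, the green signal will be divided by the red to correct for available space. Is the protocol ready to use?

Here the baseline is dextran, and any tendency it has to collect near the spindle will be deducted from the motor. In embryos of the worm C. elegans, it does collect there after breakdown, while another polymer, polyethylene glycol (PEG), does not. The evidence is narrow and the mechanism unknown, so in urchins this is only a suspicion. If it holds, a modestly enriched motor could be written off as simply filling space.

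The protocol needs a pilot that compares tracer chemistries. Comparing dextran sizes would offer little reassurance, since in worms they collect with similar timing. Start with nonreactive rhodamine-PEG large enough to stay out of intact nuclei, perhaps 20–40 kDa. Image it, dextran and free green fluorescent protein in separate embryos. A suitable tracer's spindle-to-cytoplasm ratio should settle at the same level as the free protein's, which may exceed one where the spindle excludes yolk. Use PEG if it passes, and change the dye or polymer if it climbs clearly higher.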